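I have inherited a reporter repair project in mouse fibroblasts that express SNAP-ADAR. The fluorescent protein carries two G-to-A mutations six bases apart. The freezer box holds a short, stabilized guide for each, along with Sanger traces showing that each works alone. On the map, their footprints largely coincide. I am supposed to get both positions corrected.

My instinct is to deliver them a day apart, but resisting nucleases does not mean staying bound. These guides seem to edit and leave, so both can use the same stretch. I will co-transfect them in one mix at their validated doses. Support is thin and may not carry over to fibroblasts, so I will compare G/(A+G) at each site against its guide plus a non-overlapping, enzyme-recruiting partner at equal total dose. Only a loss specific to the overlapping pair would make me stagger them or order a dual-site guide.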